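"These neurons are resistant to prions." You might well say that on seeing infected brain slices from normal mice looking healthy at twelve weeks. You would be wrong. They degenerate a couple of months later, and your expectation came from engineered tissue that succumbs unusually fast.

You could make the same mistake with a mutant enzyme that attacks bacterial walls. When the normal enzyme has finished, the mutant's tube is still cloudy. Leave it a few hours and it may clear, possibly because damage has to accumulate. In both examples, we let the sprinter decide when the race was over.

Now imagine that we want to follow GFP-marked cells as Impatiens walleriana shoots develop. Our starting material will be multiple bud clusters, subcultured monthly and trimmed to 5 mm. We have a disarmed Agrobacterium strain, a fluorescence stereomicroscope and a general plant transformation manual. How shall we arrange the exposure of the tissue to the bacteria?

Ask whose pace the manual describes. A standard duration reflects material that responds readily, and a slower starter will score zero under it. The manual will probably say two or three days. Our clusters then stand where the normal slices and the mutant enzyme stood, and we would see next to nothing and call them untransformable.

In fact they need six or seven days of co-culture. We don't know why, so don't assume that anything accumulates as it may with the enzyme. And extra days at the microscope are no substitute, because the extra time has to come before the antibiotics. How do we stop the bacteria from smothering the tissue meanwhile? We keep it almost dry. Use no agar, just filter paper with 40 µL of inoculation medium in a 100 mm dish. That controls overgrowth for up to ten days. Put ten clusters on it, and give them six dark days at 24°C.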